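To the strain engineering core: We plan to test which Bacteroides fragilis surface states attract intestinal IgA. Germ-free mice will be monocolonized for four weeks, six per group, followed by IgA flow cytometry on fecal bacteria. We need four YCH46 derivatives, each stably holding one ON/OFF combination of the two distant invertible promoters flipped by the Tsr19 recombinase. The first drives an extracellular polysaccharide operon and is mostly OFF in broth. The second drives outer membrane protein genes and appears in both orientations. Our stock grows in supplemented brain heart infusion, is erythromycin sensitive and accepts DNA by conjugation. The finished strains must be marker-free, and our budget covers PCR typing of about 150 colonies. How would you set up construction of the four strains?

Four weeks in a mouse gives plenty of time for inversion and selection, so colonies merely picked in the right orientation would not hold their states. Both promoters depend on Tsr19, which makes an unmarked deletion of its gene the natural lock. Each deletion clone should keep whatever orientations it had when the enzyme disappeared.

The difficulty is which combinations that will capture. Both polysaccharide-ON strains must come from a minority of cells, so they could easily escape a screen of 150. Can I at least count on both states of the second promoter? Seeing both in broth says little about their proportions among deletants, because conjugation, integration and resolution each pass the population through single cells. A whole plate might trace back to one locked ancestor. I cannot calculate how likely that is, but it is a real risk, and the design should work if only one combination appears.

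Without Tsr19, each switch should behave as ordinary DNA, so I can write in either orientation. The loci are distant enough to edit separately, and erythromycin selection can be reused whenever the suicide vector has been resolved.

I would make one unmarked tsr19 deletant and type its promoters. Then I would build two counterselectable exchange constructs, each carrying the opposite orientation of one switch, with homology arms outside the inverted repeats. Applying them singly and then in succession gives the other three strains. About 30 colonies for each of the four steps totals 120. I am fairly confident in this route. I would sequence the deletion and both switches, and repeat orientation PCR on feces at week four.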